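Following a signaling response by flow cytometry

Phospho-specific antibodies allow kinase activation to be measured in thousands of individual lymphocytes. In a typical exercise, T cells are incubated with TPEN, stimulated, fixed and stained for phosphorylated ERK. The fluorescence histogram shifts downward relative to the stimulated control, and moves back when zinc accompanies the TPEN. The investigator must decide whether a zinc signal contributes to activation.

Cells handled in air can lose copper to TPEN, since oxidation to Cu(II) lets it retain copper drawn from even tight Cu(I) sites. Zinc prevents that loss by occupying the chelator, so a restored histogram fits either metal. Alongside the vehicle and TPEN tubes, prepare one with PSP-2, which penetrates cells and binds Cu(I) selectively, and another with PSP-2 precharged with equimolar Cu(I). Use concentrations that preserve viability. When PSP-2 lowers the signal and its copper complex does not, copper is involved, and the TPEN shift cannot be attributed to zinc.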